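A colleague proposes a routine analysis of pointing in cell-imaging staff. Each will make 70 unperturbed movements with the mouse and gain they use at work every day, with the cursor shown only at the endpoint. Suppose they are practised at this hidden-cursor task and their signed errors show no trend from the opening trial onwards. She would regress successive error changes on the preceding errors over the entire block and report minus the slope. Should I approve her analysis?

Approve the fit to the entire block. Early trials need excluding when people face an unfamiliar gain, because their rate is lower at first, probably while they learn the mapping, and a run of shrinking errors can make poor starters seem less adaptive. These staff are practised, use their everyday gain and show flat errors throughout, so discarding trials would just reduce precision. Her rate remains an index, since independent noise alone yields a value near one. She should keep all 70 trials and describe the result that way.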